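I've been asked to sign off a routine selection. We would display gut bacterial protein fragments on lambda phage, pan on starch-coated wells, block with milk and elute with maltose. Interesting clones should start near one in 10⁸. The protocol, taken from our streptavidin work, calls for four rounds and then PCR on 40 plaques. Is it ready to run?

What bothers me is that a strong responder set the schedule for candidates that may be much slower. Until enough time passes, a small rate and a zero rate look alike. Knocking down the protein DPP6 in cultured neurons can seem ineffective at one week, though the electrical effect is clear after two, probably because the cells have matured.

Here, round four could be the premature recording, and I'd discard a library that holds real starch binders.

I know that T7-displayed carbohydrate binders can enrich only about 15-fold per round on coated wells, despite multiple copies and sugar elution, probably through weak binding and slow growth. One in 10⁸ then becomes just one in 2,000 by round four, and 10% takes at least six. For lambda this is only a suspicion, so I'll spike a known starch binder into insertless phage at that rarity and track it by plaque PCR. I'll approve the plan once it provisionally allows eight rounds, with a sample saved from each.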